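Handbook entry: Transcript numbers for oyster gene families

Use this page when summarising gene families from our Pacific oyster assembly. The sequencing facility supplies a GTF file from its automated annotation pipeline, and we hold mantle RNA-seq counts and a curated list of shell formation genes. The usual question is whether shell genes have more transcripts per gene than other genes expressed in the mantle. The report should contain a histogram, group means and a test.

1. Count distinct transcript identifiers per gene in the whole, unfiltered GTF, and tabulate every value. Automated pipelines may limit how many transcripts they keep, and subsets or wide bins can conceal the limit.

2. Examine the largest values. An abrupt stop at a low or round number suggests a cap, particularly if genes accumulate there. If the tail fades into a few isolated high counts, analyse all genes normally and omit the ceiling treatment below.

3. Look up the top genes in long reads or an independent annotation, if available. The shape alone cannot confirm a technical cause, but additional isoforms elsewhere support one.

4. End the histogram at the ceiling and label that bin "this many or more". Those entries are lower bounds. Treating them as exact lowers a mean by p × e, where p is the fraction at the cap and e is their average number of omitted isoforms. Richer groups lose more, so differences usually shrink.

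5. Report p for both groups. The file cannot supply e, but readers can at least see how many counts are uncertain.

6. Exclude ceiling genes from both the shell set and the background before taking means, so that both describe genes below the ceiling. This removes ambiguous values, but lowers the means further and has not been shown to reduce bias. Retain these genes in expression analyses.

7. Apply identical filters to the shell set and the background. If a list comes from a transcript usage test, its background must also have at least two isoforms, or eligibility alone creates a gap.

8. Run a permutation Wilcoxon test, shuffling group labels within expression strata to compare similarly expressed genes. Do it without ceiling genes, then with them tied at the top. If the conclusions differ, state that the answer depends on uncertain counts.

9. Write "annotated transcripts" throughout, because these counts do not establish what the oyster really produces.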